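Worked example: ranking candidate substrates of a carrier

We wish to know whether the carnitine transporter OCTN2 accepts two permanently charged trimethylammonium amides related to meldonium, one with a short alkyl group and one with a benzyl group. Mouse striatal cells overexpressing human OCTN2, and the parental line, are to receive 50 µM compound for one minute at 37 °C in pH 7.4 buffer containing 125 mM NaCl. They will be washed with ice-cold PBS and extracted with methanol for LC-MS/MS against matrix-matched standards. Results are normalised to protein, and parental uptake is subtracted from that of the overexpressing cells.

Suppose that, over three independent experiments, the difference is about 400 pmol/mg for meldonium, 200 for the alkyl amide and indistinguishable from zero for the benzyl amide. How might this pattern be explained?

Let's imagine that the benzyl amide really is transported and work out how we could have missed it. Matrix-matched standards correct for ion suppression, and parental cells correct for background uptake, but neither reveals compound lost from living cells.

Could the amide be hydrolysed after entry? LC-MS/MS would then miss it, but cells would have to destroy nearly all of it within about a minute, before methanol stops the enzymes. That is a lot to ask of a small, charged amide. Could it escape during washing? Its permanent charge limits diffusion, and the cold slows the carrier, so near-total loss is also unlikely. Benzyl might increase nonspecific binding, but hiding a signal like 200 pmol/mg would take a large, noisy background that we would see in the parental values.

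So we can read the pattern as substrate selectivity. OCTN2 transports meldonium, carries the small alkyl amide at about half that rate at 50 µM, and does not detectably carry the benzyl amide. Most likely, the bulky group hinders binding or the conformational change needed for translocation. The benzyl compound could still be a non-transported inhibitor, which we could test by competition against carnitine uptake.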